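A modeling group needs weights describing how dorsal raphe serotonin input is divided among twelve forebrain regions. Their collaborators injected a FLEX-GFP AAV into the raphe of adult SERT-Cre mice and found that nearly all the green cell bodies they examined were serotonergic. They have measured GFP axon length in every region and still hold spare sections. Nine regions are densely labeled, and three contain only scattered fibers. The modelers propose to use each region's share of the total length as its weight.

Identity was checked in cell bodies, but the weights come from axons. FLEX vectors can express without Cre, and about two thirds of dorsal raphe neurons are non-serotonergic. The GFP length in region r is therefore G(r) = S(r) + N(r), where S is serotonergic length and N is stray length.

Normalizing G removes N only if N is the same fraction everywhere. Stray fibers may amount to roughly 1–10% of ascending labeled axons, but if they converge, they could supply most of a sparse field. Neither cell counts nor Cre-negative mice identify those fibers in an experimental brain. It follows that S must be measured within each region.

1. Stain spare sections for GFP, serotonin transporter (SERT) and serotonin, using three distinct fluorophores.
2. Locate fields of tortuous, varicose fibers in all twelve regions, helped by an adjacent series stained for GFP with nickel-DAB.
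3. Collect confocal stacks with a 63×/1.4 objective at one Airy unit. Accept a fiber only when SERT or serotonin follows it through successive planes, since a crossing axon can overlap it at one point.
4. For each region and mouse, calculate f(r) = colabeled GFP length / total GFP length.
5. Estimate S(r) = f(r) × G(r), and calculate the weight as w(r) = S(r) / ΣS, including only confirmed fields.
6. Report the remainder as unconfirmed, because real serotonin axons can stain faintly. Verify staining in GFP-negative serotonin axons at the same depth, and examine the same regions in injected Cre-negative mice.
7. Plot the labeled cell bodies to establish which source the weights describe.

The three sparse regions are probably the most vulnerable. A blanket discount would cancel out of the weights, and the range above rests mainly on lox-stop-lox vectors. FLEX leak and the frequency of false targets are poorly quantified, so the group needs its own values of f.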